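At a glance, a cell from the zebrafish heart's outer layer that also shows a muscle reporter looks like contamination. Yet some genuine outer cells on the larval ventricle carry that signal weakly, for unknown reasons, and sorting them out depletes that region. In general, a purity rule removes any true members that look impure.

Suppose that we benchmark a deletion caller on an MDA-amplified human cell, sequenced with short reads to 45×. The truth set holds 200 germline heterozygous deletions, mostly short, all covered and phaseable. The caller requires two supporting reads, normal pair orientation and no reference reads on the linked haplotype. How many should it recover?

Match the parts before answering.

| Heart sorting | Deletion calling |
|---|---|
| Genuine outer cell | Genuine deletion |
| Weak muscle signal | Stray reference-looking read |
| Gate excluding that signal | Perfect linkage requirement |

Both filters mistake a blemish for disproof, so expect a shortfall that could be wrongly blamed on amplification. Its size is particular to this method: about 30%, leaving roughly 140.

Here the cause is known to be mismapping and mis-clipping. Allow one reference-looking read on the deletion haplotype and no deletion reads on the other, and about 170 should pass linkage. For somatic calling, offset the added artifacts by fitting the decay of candidate rate with support in each cell, then using the lowest threshold with under 10% estimated error.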